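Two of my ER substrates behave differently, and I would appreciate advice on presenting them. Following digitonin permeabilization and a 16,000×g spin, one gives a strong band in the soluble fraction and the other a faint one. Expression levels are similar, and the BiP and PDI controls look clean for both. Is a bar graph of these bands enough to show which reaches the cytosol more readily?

Not yet, because the stronger band might simply mean more packaging into transport vesicles. These remain in your soluble fraction, unnoticed by ER-resident BiP and PDI. Each band only caps the amount of free protein extracted, and the overestimate can differ between substrates.

Ultracentrifuge both samples (100,000×g, 30 minutes, 4°C) and blot for ERGIC-53 to verify vesicle removal. Also immunodeplete the supernatants without detergent, alongside an irrelevant antibody, since only exposed substrate can be captured. Graph what stays soluble as a share of that signal plus both pellets, adjusted to equal cell numbers.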